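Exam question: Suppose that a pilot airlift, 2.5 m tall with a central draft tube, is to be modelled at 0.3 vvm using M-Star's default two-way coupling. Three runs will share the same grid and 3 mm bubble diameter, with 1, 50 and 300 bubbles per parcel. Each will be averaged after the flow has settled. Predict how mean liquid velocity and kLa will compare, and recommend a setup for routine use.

Model answer: The runs differ in how many sources of momentum are merged into each tracked element. Merging preserves the driving force only if an element pushes as hard as all its members together. If its force grows more slowly than its membership, every increase in group size discards more of the drive, although the amount of material stays correct.

An airlift is driven entirely by its bubbles. A parcel of N exerts N^n times one bubble's force, and M-Star has used n = 0.5 by default. Parcels of 50 therefore transmit about 14% of the force, and parcels of 300 about 6%. Velocity doesn't fall in proportion: expect to lose roughly half and two thirds, respectively. Sluggish circulation keeps gas in the vessel longer, so kLa hardly moves at 50 and rises by about a fifth at 300. Anyone judging by kLa would accept a badly wrong flow.

For routine use, set n, the third-law coupling exponent, to 1. This recovers the individual-bubble velocity in a pilot vessel, although it may destabilise an industrial model. Choose parcels of 50, which should run about five times faster than individual tracking, since larger ones save little more and increasingly bias kLa. Confirm velocity, holdup and kLa separately against the N = 1 run.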